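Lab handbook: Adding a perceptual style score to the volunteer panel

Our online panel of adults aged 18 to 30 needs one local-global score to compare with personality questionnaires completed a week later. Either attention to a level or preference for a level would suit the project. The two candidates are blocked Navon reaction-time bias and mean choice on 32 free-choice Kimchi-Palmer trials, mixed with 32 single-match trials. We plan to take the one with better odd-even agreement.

1. Confirm which scores are competing. Split-half can misrank Navon against single-match reaction-time bias, which repeats better despite weaker halves. Our candidate is free-choice preference, which does well both within a session and across a week in young adults, so that reversal does not apply.
2. Code global choices +1 and local choices -1, then average. Use the choices themselves, because free-choice speed repeats poorly.
3. Correlate odd and even halves as planned, reporting 2r / (1 + r) to allow for length.
4. Adopt preference, since it also beats Navon's one-week retest of roughly 0.4.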